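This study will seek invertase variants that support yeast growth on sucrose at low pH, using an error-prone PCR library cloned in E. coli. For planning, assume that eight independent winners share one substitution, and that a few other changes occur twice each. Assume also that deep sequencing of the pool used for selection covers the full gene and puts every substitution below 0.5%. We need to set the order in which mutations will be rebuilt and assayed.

We will rank mutations by the number of independent winners carrying them. Such counts mislead when a change is already common in the library before selection, but the reads from our input pool show that every substitution started rare. Recurrence is therefore a reasonable guide, and no additional unselected clones are needed.

The substitution found in all eight will be rebuilt first, followed by those found twice. As usual, each will be assayed singly against the sequence-verified parent, and those that improve growth at low pH will go forward.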